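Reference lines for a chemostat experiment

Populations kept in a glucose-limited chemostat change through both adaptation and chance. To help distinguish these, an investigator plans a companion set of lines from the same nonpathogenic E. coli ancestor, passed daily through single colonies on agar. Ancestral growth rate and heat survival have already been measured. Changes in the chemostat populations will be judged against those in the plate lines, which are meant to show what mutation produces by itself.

Reference lines can acquire adaptations of their own through the way they are sampled. A needle reaches only part of a colony, and the depleted core is thought to favor different mutants from the growing margin. Repeated core sampling tends to yield slower growth and greater stress tolerance than margin sampling. Against such a baseline, chemostat populations would look misleadingly fast and fragile.

Found each passage from a suspension of a complete colony:

1. Choose the isolated colony nearest a point marked before inoculation.
2. Harvest all of it, margin included, at a standard age.
3. Vortex away all clumps in 1 mL of sterile phosphate-buffered saline, then dilute and replate without delay.
4. Measure viable cells per colony, N, at intervals. Count log₂N generations per passage, and compare with the chemostat per generation.

This removes selection by position, although competition during colony growth remains. The genetic basis of the position effect is unknown, as is its size under other conditions. If reference lines have already been propagated from one region, state which, and test their stress survival against the ancestor before relying on them.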